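Being present is easier than being functional, so a census taken before the harder demands arrive overstates success. When essential bacterial genes are edited, cells with damaging changes remain detectable for a while, probably because spare enzyme capacity postpones the harm. They vanish at different rates for different genes, so early sequencing can distort comparisons as well as totals.

**Worked case**

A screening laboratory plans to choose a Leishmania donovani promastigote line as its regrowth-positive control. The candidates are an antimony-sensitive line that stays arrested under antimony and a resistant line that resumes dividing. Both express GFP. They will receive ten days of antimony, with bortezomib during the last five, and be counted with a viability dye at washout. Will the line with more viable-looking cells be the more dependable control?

The count precedes the real test, and so includes cells that may fail it. Dye-excluding parasites resemble the mutants still visible to the sequencer. If their share of false promise differs between lines, the laboratory could choose a control that usually stays blank. The remedy differs, however, because the bacteria are already being tested by growth, whereas the parasites must first be released from the drugs.

On limited evidence, expect a reversal. Quiescent sensitive cells can remain green and exclude dye, yet only about a quarter of their cultures or fewer regrow. The resistant line can look almost dead and recover about nine times in ten. The cause is unknown. Wash independent cultures of both lines after this exact schedule, inspect weekly, and choose by the fraction regrown at three weeks, confirming that the positives survive passage.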